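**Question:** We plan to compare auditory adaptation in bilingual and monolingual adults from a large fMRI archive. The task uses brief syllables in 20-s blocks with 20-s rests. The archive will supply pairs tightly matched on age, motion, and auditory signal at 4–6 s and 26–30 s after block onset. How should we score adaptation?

**Best answer:** With events this crowded, I first ask what else could move the late signal. A group with more of that ingredient can seem to have more of whatever you're studying. In calcium imaging, for instance, simply recording more neurons can raise an estimate of how strongly activity spreads.

For BOLD blocks, the ingredient is undershoot, which mounts with successive stimuli and makes deeper-dipping groups look more adapting. To produce a false gap, though, it has to differ between groups. Your 26–30 s window is the post-block undershoot, and 4–6 s is the initial response, so your pairs already agree on both.

Use the standard score. Convert to percent change from the 4 s preceding each block, subtract the 4–6 s mean from the 12–20 s mean, and run a paired comparison. In this sample, a clear difference is credible evidence of altered adaptation.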